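## A generous cap lets simple infections look complex

THE REAL McCOIL's categorical method estimates multiplicity of infection (MOI), the number of malaria clones in a host, from biallelic SNPs. Like many Bayesian estimators, it needs an upper bound that looks harmless to set generously. In simulated low-transmission *Plasmodium falciparum* populations, however, with a cap (maxCOI) of 20 and the default starting MOI of 15, some single-clone samples receive estimates in the teens despite having no heterozygous calls. Most samples are estimated accurately, and the worst errors cluster in a few datasets, but mean MOI is inflated.

You therefore cannot count on a lack of heterozygous calls to keep an estimate low. The cap matters even when no sample is heavily mixed.

Badly overestimated samples have many missing calls, more minor-allele than major-allele calls, or both. These patterns, or poorly fitted allele frequencies, may push estimates upward. Another possibility is that the sampler fails to converge from its high starting value.

## Choosing and checking maxCOI

Use a realistic cap at low and moderate transmission. In simulations, caps matching the true maximum (4 at low and 9 at moderate transmission) give more accurate estimates than 20. Those values are specific to their populations, and a lower cap may only limit the error without removing it.

In field data the true maximum is unknown, so choosing a cap can be circular, and one set too low truncates complex infections. The first thing to try is the highest MOI in earlier, independent local reports, although the benefit of a cap chosen this way isn't established.

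To check the run you intend to report, compare each sample's estimate with its number of heterozygous calls. Samples with none should be at about 1, so estimates well above that reveal the artifact, even if a lower cap has clipped them.

## Where a lower cap applies

This behaviour is known from simulations, where large errors occur even with about 100 SNPs. Its frequency in field samples isn't established. Large overestimates of one- or two-clone infections also occur at moderate and high transmission. At high transmission, though, a tight cap would cut off real values, so a generous one remains reasonable, although the method tends to overestimate moderately mixed infections there. Because estimates are sensitive to the cap, using different caps could also create or exaggerate differences between sites.

By default, at low or moderate transmission, start with a locally realistic cap, keep the starting MOI within it, and report both. Treat any high estimate from a sample without heterozygous calls as a likely artifact.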